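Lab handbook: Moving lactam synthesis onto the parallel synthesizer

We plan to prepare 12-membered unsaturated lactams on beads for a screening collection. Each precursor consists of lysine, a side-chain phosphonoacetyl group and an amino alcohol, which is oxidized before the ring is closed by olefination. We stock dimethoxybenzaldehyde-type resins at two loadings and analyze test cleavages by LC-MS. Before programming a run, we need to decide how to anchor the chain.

A hurried design would anchor the amino alcohol's nitrogen, then blame any failed closure on the beads. This linker resembles a bulky 2,4-dimethoxybenzyl (Dmb) group, which can abolish cyclization when it sits beside the aldehyde. Crowding is the likely cause, although this rests on limited solution evidence.

1. Anchor lysine through its ε-nitrogen by reductive amination. This matters most, because it gives a tertiary amide far from the future aldehyde.
2. Use Cbz on the α-amine, since Boc tends to cyclize worse.
3. Phosphonoacetylate the anchored nitrogen next, because an amide could not have been reductively aminated. Then couple the amino alcohol with PyAOP/DIPEA.
4. Generate the aldehyde with Dess–Martin periodinane, wash, and close with Zn(OTf)₂, TMEDA and triethylamine in THF.
5. Try the lower loading first and check a test cleavage for dimer, because neighboring chains can react. Expect substantial dimer regardless, perhaps one for every one or two monomers. The benefit of low loading is not firmly established.
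6. If dimer dominates, work in solution with ε-Dmb near 5 mM. Also use solution chemistry for acid-sensitive side chains, attaching them after TFA deprotection.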